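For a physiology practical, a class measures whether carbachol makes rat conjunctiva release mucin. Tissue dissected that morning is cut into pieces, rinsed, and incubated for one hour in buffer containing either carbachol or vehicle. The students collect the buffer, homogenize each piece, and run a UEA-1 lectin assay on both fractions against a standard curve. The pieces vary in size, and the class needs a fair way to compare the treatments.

Begin with a piece of tissue containing an amount of mucin M. During incubation it releases a fraction f, so the buffer receives S = fM and the tissue keeps T = (1 − f)M. Adding these gives M = S + T, and hence f = S/(S + T). Piece size cancels because it scales both amounts.

Such a ratio is deceptive when used to argue that outgrowths still synthesize mucin after a week or more in a dish. Their transcription may have ceased, leaving S and T to dwindle together while f looks healthy. Here the tissue was dissected the same morning, and the experiment concerns one hour of release. No prolonged culture has intervened, and discharge of existing granules is exactly the response being sought.

The standard calculation therefore applies. Convert blank-corrected readings to concentrations, then multiply by dilution factor and sample volume to obtain S and T. Compute f for each piece, average by treatment within each animal, and compare carbachol with vehicle across animals. A consistently larger fraction with carbachol indicates stimulated release of lectin-reactive mucin.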